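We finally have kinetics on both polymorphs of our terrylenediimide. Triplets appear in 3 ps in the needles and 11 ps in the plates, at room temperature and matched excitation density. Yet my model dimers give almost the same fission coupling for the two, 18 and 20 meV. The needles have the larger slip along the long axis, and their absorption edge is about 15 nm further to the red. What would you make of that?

I would suspect energetics first. Your couplings change the rate by only about 20%, whereas the observed factor of 3.7 needs a barrier difference of just 33 meV at room temperature, which packing can easily supply.

Assuming an edge near 700 to 800 nm, your red shift is 30 to 40 meV, so the scale is right. The direction needs care, though. A lower singlet alone reduces the driving force, which speeds fission only if it is already downhill enough to be in the inverted regime. The shift could instead signal stronger charge-transfer mixing in the needles, which isolated dimers or shared energy parameters would miss.

I'd recalculate the singlet, charge-transfer and triplet-pair energies in each crystal's own polarisable environment, then redo the effective couplings and rates. If they still match, check the other neighbour pairs and displace the slips by 0.1 to 0.2 Å. The rate follows the thermally averaged squared coupling, so equal static values can hide a real difference. If you trimmed imide chains that lie over the neighbour's π core in either polymorph, restore them and recompute. Such contacts can alter perylenediimide couplings and might do the same here. After that, try a trimer or tetramer for delocalisation.

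The most useful experiment is kinetics from about 100 to 300 K. A larger activation energy in the plates would support energetics, while a constant rate ratio would point towards coupling. Check also that singlet decay matches triplet rise in both, since an excimer-like intermediate in the plates would mean you are timing different steps.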